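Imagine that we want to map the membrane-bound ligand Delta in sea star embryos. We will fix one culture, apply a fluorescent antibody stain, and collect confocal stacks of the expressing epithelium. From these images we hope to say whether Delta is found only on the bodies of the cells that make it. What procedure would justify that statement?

A hasty map could declare Delta confined to cell bodies when those were merely the only places where the preparation let it be seen.

Consider how a bright pixel arises. The structure bearing the ligand must survive fixation, the ligand must stay on it, and the antibody must bind. A dark pixel can therefore mean either that no ligand was there or that one of these conditions failed.

Next, the conditions can hold in one part of a cell and fail in another. Staining in the expected tissue thus cannot prove that the map is complete.

Ephrin in the urchin Strongylocentrotus purpuratus illustrates this. After fixation in PEM, which stabilizes the cytoskeleton, most dorsal staining is on cytonemes. These basal, actin-containing threads are 0.1–0.2 µm wide, reach up to 15 µm, and exist in life. On limited evidence, ordinary buffered formaldehyde and methanol miss them while staining the right tissue. Which condition fails is unknown. The effect is established only for that ligand and species, with one antibody, so for Delta we must vary the fixative and hold everything else constant.

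1. Divide one batch between the usual fixative and PEM fixative, conventionally formaldehyde in PIPES, EGTA and magnesium. Use an established urchin recipe, since versions may differ. In urchins, 20 minutes in a modified PEM works.
2. Wash in PBS, block, and stain for Delta, adding phalloidin to test any positive threads for actin.
3. Find the basal surface by DIC. Image the epithelium in profile with identical settings, including enough blastocoel to contain whole threads.
4. If phalloidin shows no threads either, examine live embryos expressing membrane GFP or Lifeact-GFP before declaring them absent.

The choice follows from the comparison. If both preparations reveal Delta-positive threads, keep the usual fixative. If only PEM does, make the map with PEM.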